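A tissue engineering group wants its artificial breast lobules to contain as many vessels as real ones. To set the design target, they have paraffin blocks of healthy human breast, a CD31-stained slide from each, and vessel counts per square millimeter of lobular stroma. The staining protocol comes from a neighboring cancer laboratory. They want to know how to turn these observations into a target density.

A vessel enters a count only when its marker exceeds the detection threshold. Observed density therefore equals actual density times the fraction detected.

For CD31, that fraction is high in carcinoma, whose vessels largely lack CD36. In normal lobules, however, most capillaries can show CD36 without detectable CD31 or von Willebrand factor.

Co-stain one section, and let A be CD36-only vessels, B be CD31-only vessels, and C be double-positive vessels. These classes do not overlap, so:

D = (A + B + C) / area.

CD31 finds only B + C. Defining m = A / (A + B + C), it reports D × (1 − m). If m were one-half, the design would specify half the vessels needed.

Use D as the target, provided A contains real vessels. Exclude adipocytes, merge pericytes with their capillary, and confirm single-file red cells, laminin sheaths, and connections to CD31-positive vessels.

Findings vary between laboratories, so m cannot be borrowed. Measure it in these blocks after titrating CD31 on lobular capillaries.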